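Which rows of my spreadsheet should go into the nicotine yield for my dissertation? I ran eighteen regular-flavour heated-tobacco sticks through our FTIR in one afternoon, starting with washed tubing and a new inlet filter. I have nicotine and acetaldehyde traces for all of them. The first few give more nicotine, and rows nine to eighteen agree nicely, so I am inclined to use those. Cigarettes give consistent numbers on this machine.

Use the earliest rows. Heated-tobacco deposits in the tubing and filter can increasingly trap nicotine and delay its arrival, so your later agreement probably reflects sampling loss. This can happen even where cigarettes behave perfectly.

Overlay nicotine and acetaldehyde for each stick. Starting at row one, keep sticks while the peaks coincide and the integrated yield holds up, which may mean only three or four. Average those. Then wash the tubing, replace the filter and repeat in short batches. If the higher, earlier peak returns, that supports this explanation on your rig.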